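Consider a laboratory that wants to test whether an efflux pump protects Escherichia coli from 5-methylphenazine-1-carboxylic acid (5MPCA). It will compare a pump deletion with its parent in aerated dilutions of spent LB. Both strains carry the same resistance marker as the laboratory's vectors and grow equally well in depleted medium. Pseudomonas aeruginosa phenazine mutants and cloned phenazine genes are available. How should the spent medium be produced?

Nutrient exhaustion is unlikely to separate the strains, since they cope with it equally. The harder matter is that the test substance lies midway along a pathway. It is natural to harvest such a substance by disabling the next enzyme, but accumulation also requires continued synthesis and survival of the product, and a mutation guarantees neither.

The natural candidate here, a P. aeruginosa phzS mutant, can yield supernatant with no substantial 5MPCA. Why is unknown. Equal growth of the two targets might then be taken to exclude a role for the pump, while unequal growth might reflect export of some other secreted compound. Published experience is mixed, so production must be checked locally.

The recommended producer is E. coli K-12 with constitutive phzA-G, phzM and frameshifted phzS on a low- to medium-copy plasmid. Reproduce the frameshift at nucleotide 998, as complete omission of phzS is untested. Grow overnight at 30 °C with shaking and selection, centrifuge for five minutes at 7,000 × g, and pass through a 0.22 µm filter. LC-MS should show m/z 239.0815 in this filtrate and not in empty-vector, precursor-only or intact-pathway controls. Immediately before dosing, bring every filtrate to 5 mM dithiothreitol, which increases activity, and test the reductant alone on both targets.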